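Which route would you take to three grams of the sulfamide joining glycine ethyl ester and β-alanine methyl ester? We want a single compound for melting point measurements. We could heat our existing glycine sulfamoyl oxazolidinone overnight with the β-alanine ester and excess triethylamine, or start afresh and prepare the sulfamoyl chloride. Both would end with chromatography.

Prolonged heating with a reagent in excess always makes me ask what else could react, because an unintended change can leave near copies mixed with the product. With aspartate and glutamate esters, this oxazolidinone method can produce diastereomers and doubled NMR signals. The base probably takes a hydrogen from a stereocentre and returns it to either face, which is why the cold chloride coupling is preferred for them.

Neither glycine nor β-alanine has a stereocentre, however. Their α-hydrogens can come and go, and you get the same molecule back. Use the oxazolidinone that you already have, heat it with base as usual, and purify by chromatography. You will save a day's work with sulfuryl chloride.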